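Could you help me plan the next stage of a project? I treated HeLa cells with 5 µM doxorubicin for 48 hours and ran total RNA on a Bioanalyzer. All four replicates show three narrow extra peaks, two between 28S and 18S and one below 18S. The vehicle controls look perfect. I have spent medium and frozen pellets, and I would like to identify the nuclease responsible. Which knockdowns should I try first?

Before ordering knockdowns, test that medium and those pellets for Mycoplasma by PCR. Clean cells given chemotherapy typically produce broad, diffuse rRNA fragments, and infection can replace these with a few sharp bands. Your replicates would all share an infected stock, and infected cells can yield intact RNA when untreated, so neither observation clears them.

1. Until you have the result, record the peaks as possibly due to contamination. Shape cannot decide this, since apoptosis and antiviral responses also produce discrete fragments.
2. If the test is positive, repeat with clean cells, or cure and retest yours first. A switch to diffuse fragments implicates infection.
3. In the repeat, try 1–10 µM for 24–72 hours, extracting untreated controls alongside. Keep the smeared samples. Smearing that grows with exposure while controls stay intact is probably the real response.
4. Check the fragments' origin by northern blot with probes for both ends of 28S, because bacterial rRNAs run near 1.5 and 2.9 kilobases. Even human fragments can result from infection.

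Start the nuclease search only if the sharp peaks persist in clean cells.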